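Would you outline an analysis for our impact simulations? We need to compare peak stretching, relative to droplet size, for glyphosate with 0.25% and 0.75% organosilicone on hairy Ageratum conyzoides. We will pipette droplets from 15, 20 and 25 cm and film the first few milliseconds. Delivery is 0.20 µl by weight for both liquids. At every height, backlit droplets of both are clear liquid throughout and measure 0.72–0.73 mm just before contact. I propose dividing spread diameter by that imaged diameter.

Your proposed ratio, the ordinary spreading factor, is the right one.

It misleads when used to rank final coverage in pipetted glyphosate on this leaf, where going from 0.25% to 0.75% organosilicone lowers the factor but increases the wetted area. The blame most plausibly lies with air bubbles that enlarge the falling droplet. However, a liquid sphere of volume V has diameter (6V/π)^(1/3), which is 0.726 mm for your weighed 0.20 µl. Both your liquids match that and are clear inside, even from the greatest height. Your denominator represents the liquid, and your question concerns the impact itself.

1. Mount each leaf flat without crushing its hairs, and aim between the major veins. Use a fresh, dry spot for every droplet.
2. Alternate the formulations on each leaf at each height, and use leaves from several plants so that differences in hairiness are shared between treatments.
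3. Measure each droplet's diameter, D₀, in the last frames before contact. Obtain its impact speed from the distance travelled between those frames.
4. Set time zero at first contact. Measure the spread diameter, D(t), in each following frame, using the same rule for locating the edge throughout.
5. Calculate D(t)/D₀ for each droplet and take the highest value as its maximum spreading factor. Find these peaks before averaging, since droplets reach them at slightly different times.
6. Average the peaks within each leaf, formulation and height. Estimate the difference between formulations from the paired leaf averages, with a confidence interval.
7. Plot the maximum factor against measured impact speed for each formulation, and run the simulations with those same speeds and diameters.

Use the measured maximum spreading factors, as they stand, as the targets for your simulations.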